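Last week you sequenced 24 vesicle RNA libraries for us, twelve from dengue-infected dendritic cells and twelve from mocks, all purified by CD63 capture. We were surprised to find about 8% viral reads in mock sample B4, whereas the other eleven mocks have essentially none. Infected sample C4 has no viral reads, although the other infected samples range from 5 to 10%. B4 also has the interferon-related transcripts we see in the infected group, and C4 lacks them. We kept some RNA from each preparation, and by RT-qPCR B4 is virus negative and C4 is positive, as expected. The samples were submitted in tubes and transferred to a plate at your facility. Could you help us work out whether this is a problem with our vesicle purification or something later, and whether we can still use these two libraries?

This looks like a swap of B4 and C4 after purification, and both libraries are probably usable. Your retained RNA gives the expected results, and the viral reads and interferon signature have moved together. Contamination could add virus to B4, but would not also remove it from C4. CD63 capture is therefore very unlikely to be responsible.

The likeliest point is our transfer from tubes to plate, particularly if the two sat in neighbouring wells. Next is an index or sample sheet mix-up, followed by mislabelling when the submission aliquots were made.

We will first compare your submission form with our plate map, index assignments and demultiplexing sheet. A sample sheet error only needs correcting and demultiplexing again. If the records agree, the quickest test is your dengue RT-qPCR on anything left in the submitted tubes and plate wells. Reversed results in the tubes point to aliquoting or labelling, correct tubes with reversed wells point to our transfer, and correct results in both point to library preparation or indexing.

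Please send us your tube list, Cq values and donor assignments. If these two samples came from different donors, SNPs in the reads can establish identity independently of infection, provided coverage is sufficient. We will also check that each clusters with the opposite group without signs of mixing, and that the other 22 behave as expected.

If the records, leftover material or genotypes confirm the swap, you can relabel both libraries, document the correction and use them normally. I would avoid relabelling on expression alone, since that is the outcome you are measuring. If we cannot confirm it, the cleanest fallback is to remake both from your retained RNA, alongside one unaffected sample from each group to check for batch effects, so please keep that RNA at -80°C. Meanwhile, you can start the analysis without these two, as eleven per group should still give a good comparison.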